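A proteasome biochemist would reasonably expect that clipping the tip off a docking tail undocks it. For yeast Rpt2, my reading says otherwise. The complex looks stable until all three docking residues go, possibly because the other two keep hold, so the smaller deletion makes the tail seem unimportant.

Calcium channels can be wrongly dismissed too. Pore mutants erase measurable entry, but cellular calcium oscillations continue, probably on an influx below detection. Removing all three channel isoforms ends them. Both times, an incomplete disruption disguises a real dependence.

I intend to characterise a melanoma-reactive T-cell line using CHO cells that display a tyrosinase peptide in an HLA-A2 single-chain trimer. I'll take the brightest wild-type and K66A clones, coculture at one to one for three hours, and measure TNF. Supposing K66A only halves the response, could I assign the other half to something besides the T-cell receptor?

I would be treating whatever survives a small lesion as independent of its target, when the target may still be partly working. K66A is my clipped tail, and T-cell activation, like those oscillations, probably runs on very little. I would underestimate receptor dependence and chase a second pathway that needn't exist.

Neither half would be interpretable. K66A can leave recognition, which might explain the response that stays. It can also reduce surface trimer despite the tether, which might explain the response that goes. I'll build V152E, which silences two unrelated specificities, and screen other helix substitutions beside it because mine is untested. Using bright clones matched to wild type, I'll call a mutant unrecognised only when TNF, IFN-γ and CD107a are indistinguishable from the response to untransfected CHO.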